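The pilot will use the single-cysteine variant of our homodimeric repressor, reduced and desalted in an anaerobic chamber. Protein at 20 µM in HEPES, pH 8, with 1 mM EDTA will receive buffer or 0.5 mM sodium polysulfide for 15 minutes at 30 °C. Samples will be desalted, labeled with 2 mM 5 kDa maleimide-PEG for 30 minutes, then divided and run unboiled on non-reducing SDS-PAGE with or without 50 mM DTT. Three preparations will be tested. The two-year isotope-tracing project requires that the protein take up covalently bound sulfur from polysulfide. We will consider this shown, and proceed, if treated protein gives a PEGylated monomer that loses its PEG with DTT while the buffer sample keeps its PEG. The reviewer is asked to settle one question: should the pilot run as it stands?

I need to know whether anything other than added sulfur could give a PEGylated monomer that sheds its PEG with DTT. In buffer, the lone cysteine meets maleimide as a thiolate and forms a thioether, which DTT cannot cleave. If it first picks up sulfur from polysulfide, its outer sulfur attacks the maleimide instead. The PEG then hangs from a sulfur-sulfur bond, and DTT releases it.

Could polysulfide merely oxidize the protein? The cysteine might find its counterpart on another subunit and form a disulfide, but then neither can take PEG, and the product runs as a dimer without DTT. With several cysteines I might confuse internal disulfides with labeling changes, but each chain here has only one. Requiring a PEGylated monomer excludes that route. Sulfenic acid is an unconvincing alternative after anaerobic preparation, with EDTA present and no peroxide added.

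At pH 8, maleimide could label some lysine, but that PEG would survive DTT and could not create the positive pattern. Maleimide adducts can also reverse, but slowly in unboiled samples, and the buffer control would show the same loss. Leftover polysulfide could consume reagent, yet I am desalting from 0.5 mM before adding 2 mM maleimide, so plenty should remain for 20 µM protein.

Might I miss real uptake? Some persulfide could lose its sulfur during handling or labeling, or end up bridging two subunits. That would weaken the signal without faking it, and the stated rule only says to proceed on a positive. The project needs covalent uptake to occur, so I do not need quantitative recovery or the number of sulfurs added. A 5 kDa PEG should give an obvious shift, splitting each sample makes the DTT comparison direct, and three preparations test reproducibility.

I find no credible route to the specified result without covalently bound sulfur, and polysulfide is the only sulfur source that differs between the samples. I am confident the pilot should run as it stands.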